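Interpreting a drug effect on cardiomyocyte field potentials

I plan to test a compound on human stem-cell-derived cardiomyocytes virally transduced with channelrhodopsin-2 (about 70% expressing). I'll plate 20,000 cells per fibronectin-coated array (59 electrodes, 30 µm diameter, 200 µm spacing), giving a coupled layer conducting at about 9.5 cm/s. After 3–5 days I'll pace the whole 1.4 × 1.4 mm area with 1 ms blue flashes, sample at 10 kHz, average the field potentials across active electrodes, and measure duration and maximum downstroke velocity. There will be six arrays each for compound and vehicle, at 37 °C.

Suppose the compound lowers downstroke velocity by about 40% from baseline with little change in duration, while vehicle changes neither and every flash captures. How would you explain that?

My first thought is that the fast downstroke reflects sodium-driven excitation, while duration reflects the balance of calcium and repolarising potassium currents. Before settling on that, I want to see whether the preparation could produce the same pattern another way.

Averaging across electrodes is the step that gives me pause. At 9.5 cm/s, a wave takes about 15 ms to cross 1.4 mm, so with point stimulation, slower conduction could flatten the average just by spreading out arrival times. Here, though, the flash excites the whole area together. With 70% of cells expressing, the others generally touch a directly excited neighbour, and crossing a cell or two takes only a fraction of a millisecond. Uncoupling would have to be severe to smear away 40% of the slope.

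Then I consider what else the channelrhodopsin and light do. The channel passes inward current, and a compound that weakened it could delay and scatter activation. But the photocurrent is a brief trigger, the regenerative upstroke comes from the cells' own channels, and every flash still captures, so I think this is a less likely cause. Millisecond flashes deliver little heat, and any electrode light artefact is tied to the flash and shared with vehicle. The virus, fibronectin and days in culture can affect maturity and electrode contact, but these are already present at baseline. Solvent, liquid addition and temperature drift would also show in the vehicle arrays, which stay flat.

I would explain the result as reduced fast sodium current, most likely Nav1.5 block, slowing depolarisation with little net effect on repolarisation at this concentration. The 40% describes the extracellular slope and need not equal the fraction of channels blocked. A larger effect at faster pacing would support use-dependent block, and voltage clamp would distinguish direct block from reduced channel availability caused by a depolarised resting potential.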